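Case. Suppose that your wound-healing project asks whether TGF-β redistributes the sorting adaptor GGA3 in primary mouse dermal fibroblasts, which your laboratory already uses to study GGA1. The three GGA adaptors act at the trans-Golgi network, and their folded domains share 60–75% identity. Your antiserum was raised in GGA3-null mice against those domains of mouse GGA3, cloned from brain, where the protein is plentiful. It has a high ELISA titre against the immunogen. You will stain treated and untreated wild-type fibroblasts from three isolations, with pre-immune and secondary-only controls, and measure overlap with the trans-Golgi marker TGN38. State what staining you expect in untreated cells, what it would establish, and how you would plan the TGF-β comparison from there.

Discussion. An overlap score counts antibody signal that coincides with TGN38. For it to describe GGA3, the fibroblasts must contain enough GGA3 to detect, and that protein must account for most of the bound antibody. Abundance in brain does not establish the first condition, and an ELISA against the immunogen establishes neither.

The obvious rival is binding to GGA1 or GGA2, since 60–75% identity leaves room for shared epitopes. The immunized mice lacked GGA3 but presumably retained both relatives, so tolerance should steer their response towards surfaces unique to GGA3. That counts in the serum's favour. However, tolerance to intracellular proteins can be incomplete, and strong immunization with a related protein can overcome it. If your fibroblasts contain plenty of GGA1 and little GGA3, even a minor cross-reactive fraction could supply most of the image.

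Would your controls reveal that? Secondary-only staining tests the detection reagent, and pre-immune serum tests antibodies present before immunization. Both would be blank if immunization had induced the cross-reactivity. TGN38 overlap cannot help, because all three adaptors occupy that compartment, and three isolations would simply reproduce the error. A TGF-β effect could then belong to GGA1, or stationary GGA1 could conceal movement of GGA3.

I therefore think perinuclear staining overlapping TGN38, with some peripheral puncta, is the likeliest appearance in untreated cells, although it could be faint. It would establish only that the serum recognizes something in that region. Cross-reactivity is a risk rather than a finding, but the expected picture looks the same either way.

The mouse line that supplied the serum offers the decisive test. Isolate GGA3-null dermal fibroblasts and stain them beside wild-type cells at identical settings, both with and without TGF-β, since treatment could induce a cross-reacting protein. If the signal disappears in null cells under both conditions, run your comparison across the three isolations. If it persists, or wild-type cells show nothing above it, this serum cannot answer your question as it stands.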